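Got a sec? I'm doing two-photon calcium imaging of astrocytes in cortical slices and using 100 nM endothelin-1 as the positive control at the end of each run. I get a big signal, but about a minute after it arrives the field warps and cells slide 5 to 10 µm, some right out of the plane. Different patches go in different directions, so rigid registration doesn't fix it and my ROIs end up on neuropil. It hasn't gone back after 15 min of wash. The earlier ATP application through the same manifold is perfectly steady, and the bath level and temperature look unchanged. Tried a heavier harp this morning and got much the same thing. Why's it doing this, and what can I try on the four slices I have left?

The endothelin is most likely constricting the vessels in your slice. It's a potent constrictor of arterioles and capillary pericytes, even without blood flow, and each vessel drags the surrounding tissue with it. That explains the patchy directions and why the harp doesn't help. It also comes off its receptors very slowly, so fifteen minutes of wash won't undo it. Check your existing movies for narrowing vessels near the worst warping.

The easiest fix today is to change the positive control. Use ATP again at 100 µM, or, if ATP is part of the experiment, 10 to 20 µM phenylephrine or noradrenaline. Those can also constrict vessels, but usually less persistently. ATP is the safest bet, since you already know it leaves your field still.

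If you need the endothelin response, constriction is mainly through ETA receptors, while the astrocyte calcium signal is largely ETB. Apply 1 µM BQ-123 for ten to fifteen minutes beforehand and keep it in with the endothelin, or use an ETB agonist such as IRL-1620 or sarafotoxin S6c at around 100 nM. If you have BQ-123, try it on one slice, since a steady field with a preserved signal both confirms the cause and solves it. Otherwise, try endothelin at about 200 pM (100 µL of your 100 nM solution per 50 mL), since even 1 nM can constrict vessels. The threshold may differ in cortex, so watch a large vessel, and check that the calcium signal is still strong enough for a positive control. Use whichever works on the other three.

Your completed runs are probably fine, because the movement comes after the experimental measurements. Score the positive control from the frames before warping starts, and take a quick z-stack before and after on the remaining slices to help identify cells. Nonrigid registration in NoRMCorre or Suite2p can rescue sideways movement, but drop the frames after a cell leaves the plane, and don't count that cell as a nonresponder.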